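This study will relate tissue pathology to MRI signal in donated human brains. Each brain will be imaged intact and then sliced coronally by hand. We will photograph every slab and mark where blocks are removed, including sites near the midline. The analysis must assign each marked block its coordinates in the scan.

Register each photograph twice, once per 3D hemisphere mask, and blend: T = wT_left + (1 − w)T_right, with w falling smoothly from one to zero across the midline. The hemispheres apparently slide front to back as the fissure opens or closes, creating a depth jump that one smooth surface misses.

After rigid, affine and in-plane alignment, finish each fit by optimizing all three displacement components together at about 32 control points, allowing roughly 7 mm through-plane. In-plane warping cannot repair depth. Blending has only visual support, so verify midline placement with independent landmarks.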